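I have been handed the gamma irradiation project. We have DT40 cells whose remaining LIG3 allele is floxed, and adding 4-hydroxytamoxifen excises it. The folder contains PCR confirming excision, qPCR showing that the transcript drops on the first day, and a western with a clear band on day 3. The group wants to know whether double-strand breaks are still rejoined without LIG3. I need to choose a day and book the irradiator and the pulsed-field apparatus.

My instinct is to wait for a blank lane, but by then I would be irradiating dying cells. In this system, extract ligation collapses by days 2 to 3, apoptosis starts around day 4, and the band can outlast both. Whether it represents inactive protein or cross-reactivity is unresolved. I should let activity set the date.

Do I need to immunoprecipitate LIG3? No, because it dominates plasmid joining in ordinary whole-cell extract under these conditions.

1. I will sample induced and control cultures daily through day 5, plus day 3.5, scoring apoptosis each time.
2. I will freeze and thaw the cells three times in hypotonic buffer, extract with 500 mM KCl, clarify, and dialyze.
3. Each 20 µl reaction gets 0.5 to 2 µg of extract and 50 ng of linearized, cohesive-ended plasmid in 20 mM HEPES at pH 7.5, 80 mM KCl, 10 mM MgCl2, 1 mM ATP, and 1 mM DTT, for one hour at 25°C.
4. After deproteinizing and running an agarose gel, I will calculate products/(products + linear substrate), counting circles, dimers, and multimers. Diluted control extract gives me the scale for residual activity.
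5. I want depleted extract to stay inactive at 5 µg as well as 0.5 µg, and about 5 ng of purified LIG3 to restore joining. I will confirm with nick ligation of labeled oligo(dT) on poly(dA).
6. I will irradiate once activity bottoms out and before apoptosis rises, even with a visible band.

I'll pencil in days 3 and 3.5. The mismatch rests on one cell system and one antibody, and other labs' results are mixed, so my own time course must confirm that booking.

Normal repair would not surprise me, since living cells mostly use LIG4, and LIG1 supports alternative joining. Examining that pathway means disabling canonical joining. Because early apoptosis or traces of LIG3 could mislead me, I will confirm conclusions in null cells sustained by another mitochondrially targeted ligase.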